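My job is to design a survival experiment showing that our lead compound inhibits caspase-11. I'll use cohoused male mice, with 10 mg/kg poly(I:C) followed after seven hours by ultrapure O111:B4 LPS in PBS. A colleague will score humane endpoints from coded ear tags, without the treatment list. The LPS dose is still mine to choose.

Biased endpoint calls would be the usual worry, but the scorer is blinded. What bothers me is inferring one protein's inhibition from a whole animal's fate. If that fate hangs on several processes at once, interrupting any of them changes it. Choosing a dose that spares most *Casp11*−/− mice would show that caspase-11 is required, while leaving TLR4 possibly just as essential. I could end up advancing a TLR4 antagonist as a caspase inhibitor.

Poly(I:C) induces caspase-11 without TLR4, but killing without TLR4 also takes enough LPS. I'll therefore titrate our lot around 25 mg/kg, which is only one colony's threshold, in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, observing beyond 48 hours. I want the lowest dose at which the TLR4 knockouts reliably succumb and the caspase-11 knockouts retain an edge. I'll size groups for roughly 25% rescue, then compare compound with vehicle in both wild-type and *Tlr4*−/− animals.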